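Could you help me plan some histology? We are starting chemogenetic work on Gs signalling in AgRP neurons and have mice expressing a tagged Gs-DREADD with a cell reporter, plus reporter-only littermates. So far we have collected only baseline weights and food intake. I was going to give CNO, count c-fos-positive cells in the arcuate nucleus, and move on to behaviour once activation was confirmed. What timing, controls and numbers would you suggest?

The most important change is to judge activation by phosphorylated CREB (pCREB). Counting c-fos suits Gq-DREADDs, which induce it in AgRP neurons without noticeably raising pCREB. With Gs, pCREB can rise and feeding can stay elevated for days while c-fos shows no detectable change. Your current plan could halt a project that is working.

1. Leave food available and inject early in the light phase, because fasting raises baseline pCREB. Give 1 mg/kg CNO intraperitoneally and collect brains at two hours.
2. Compare against receptor mice given saline and your littermates given CNO. Add mice fasted for 20 hours to verify pCREB staining, and CNO-treated Gq-DREADD mice to verify c-fos staining.
3. Stain for pCREB, c-fos and the receptor's tag. A useful level of receptor may show no native fluorescence.
4. Calculate one value per mouse: 100 × (cells with both pCREB and reporter) / (cells with reporter). Retain animals regardless of their c-fos counts.
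5. Run a pilot to estimate the treatment difference in that value, Δ, and its standard deviation across mice, σ. Use roughly 16(σ/Δ)² + 1 mice per group for 80% power at two-sided α = 0.05. Do not borrow a Gq effect size.
6. If you want to report that c-fos is unchanged, set an equivalence margin now and check that the confidence interval fits inside it.
7. Confirm the response in separate animals. Expect hypothalamic Agrp mRNA to more than double at two hours, Klf4 to rise more modestly, and Npy to change little. Weigh food for 72 hours. An intracerebroventricular dose of 1 μg CNO tends to give more consistent feeding than intraperitoneal dosing.

The support for this staining pattern is narrow, and another construct, expression level or interval might yield some c-fos. Scoring both markers in your pilot will show how your own mice behave.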